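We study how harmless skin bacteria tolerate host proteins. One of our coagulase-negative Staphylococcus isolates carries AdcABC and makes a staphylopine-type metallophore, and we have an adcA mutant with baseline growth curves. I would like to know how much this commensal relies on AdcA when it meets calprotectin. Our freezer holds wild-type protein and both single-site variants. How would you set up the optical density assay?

Most people would reach for the zinc-only variant, but begin with wild type. The metals that variant leaves unbound may hinder your metallophore's zinc uptake, creating a reliance on AdcA that native calprotectin would not impose.

Keep background metals low and constant, and titrate protein until the parent is strongly inhibited. Divide treated by untreated blank-corrected density to get R, then report 1 − R(mutant)/R(parent) for every dose.

The sparse evidence comes from S. aureus, so check your isolate with both variants at equal concentration. A defect confined to zinc-only protein implicates the freed metals.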